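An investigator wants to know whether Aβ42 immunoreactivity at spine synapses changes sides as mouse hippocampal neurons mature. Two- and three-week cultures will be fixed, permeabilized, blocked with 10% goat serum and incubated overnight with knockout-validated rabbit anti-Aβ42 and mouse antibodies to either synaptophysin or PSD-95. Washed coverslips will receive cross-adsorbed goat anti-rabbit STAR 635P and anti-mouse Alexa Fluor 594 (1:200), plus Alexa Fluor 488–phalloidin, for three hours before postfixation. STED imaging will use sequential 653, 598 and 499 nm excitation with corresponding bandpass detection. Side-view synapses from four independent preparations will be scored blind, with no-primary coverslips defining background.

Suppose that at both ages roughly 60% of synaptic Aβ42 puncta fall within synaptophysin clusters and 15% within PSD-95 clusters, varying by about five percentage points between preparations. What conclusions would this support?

False overlap could arise if marker fluorescence leaked into the Aβ42 channel or if the anti-rabbit secondary bound mouse primary, and no-primary coverslips would reveal neither. To create this result, however, the artifact would have to supply a large share of the scored puncta. Alexa Fluor 594 is barely excited at 653 nm. STAR 635P is excited at 598 nm, but most of its emission falls beyond the usual Alexa Fluor 594 detection band, and cross-adsorption should keep binding to the wrong species low. Both markers also use the same host species and fluorophore, so either artifact should affect both stains. Substantial contamination is therefore unlikely, and the low overlap with PSD-95 argues further against it.

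Cluster size deserves attention because a synaptophysin-labelled vesicle cloud is larger than a postsynaptic density. Aβ42 deeper in the spine would miss PSD-95, so the fourfold ratio is not a ratio of concentrations. This cannot overturn the main finding, though. Even if the remaining 25% or so were all postsynaptic, the majority would still be presynaptic. STED imaging of side views can adequately separate the bulk of the vesicle cloud from the density.

A change of sides would require a shift of tens of percentage points. With four preparations and a spread of about five points, the 95% uncertainty on the difference between ages is roughly nine points. A reversal would be obvious, although a small redistribution could be missed.

The results would support the conclusion that Aβ42 immunoreactivity at these spine synapses is predominantly presynaptic at both two and three weeks, with a smaller PSD-95-associated fraction and no evidence of a change of sides over that interval. Knockout validation supports the specificity of the signal. The conclusion concerns the distribution of detectable puncta and does not establish where the peptide is made or whether its total amount changes.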